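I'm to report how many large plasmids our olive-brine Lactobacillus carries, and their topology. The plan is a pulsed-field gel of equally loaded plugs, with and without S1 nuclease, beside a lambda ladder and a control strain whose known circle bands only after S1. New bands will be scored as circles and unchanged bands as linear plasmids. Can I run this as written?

The obvious worry is dead S1, but the control strain would expose that.

What bothers me more is that length alone stands for identity, so molecules of different origin but equal length get one entry. Transcription mapping has this trouble: RNA from a downstream start can overrun an intended stop and be mistaken for RNA begun upstream.

My equivalent would be a circle that stays in the untreated well, then opens to the length of a linear plasmid. No new band would appear, and I'd write down one plasmid instead of two, with a perfect control.

An unchanged band can only give me a minimum, then. For an exact count I'll need an assembly and a probe unique to each replicon, checked for cross-hybridization. I'll blot both lanes without trimming the wells, and look for a probe that marks the well before S1 and the band after. The rule for linearity must go too, since some circles band untreated. I'll pick a single cutter with its site well inside the putative ends: one full-length fragment means a circle, and two shorter ones mean a linear plasmid.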